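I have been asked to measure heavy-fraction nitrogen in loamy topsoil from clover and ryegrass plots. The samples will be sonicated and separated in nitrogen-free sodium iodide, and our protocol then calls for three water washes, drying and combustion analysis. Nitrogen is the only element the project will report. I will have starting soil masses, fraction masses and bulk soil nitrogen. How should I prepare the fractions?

These numbers come from whatever sinks in the dense liquid and is still in the tube after cleaning, so I should think about what the washes take out. They matter when the goal is a carbon budget. Three washes cost topsoils about a tenth of their total organic carbon, and for that job I would dry and weigh the fraction with its salt.

Here, though, I am reporting only nitrogen, and the liquid is nitrogen-free iodide. That separation recovers about half to four-fifths of soil nitrogen whether or not the fraction is washed. The cause of the shortfall is unknown, and dropping the washes would not cure it.

I will calculate the pool as nitrogen concentration × washed fraction mass ÷ starting dry soil mass. I will also measure nitrogen in the floating fractions, sum the pools and divide by bulk nitrogen, so that readers can see how much is unaccounted for.

The protocol stands. I will wash three times as usual and report recovery beside each result.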